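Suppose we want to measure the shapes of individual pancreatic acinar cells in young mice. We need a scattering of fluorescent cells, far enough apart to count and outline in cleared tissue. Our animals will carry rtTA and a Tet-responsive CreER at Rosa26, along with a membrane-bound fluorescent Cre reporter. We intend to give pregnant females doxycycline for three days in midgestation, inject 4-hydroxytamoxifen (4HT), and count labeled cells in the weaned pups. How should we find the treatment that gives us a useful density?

Before you compare 4HT doses, compare doxycycline start dates. In retinal ganglion cells, this Rosa26 system labels few or no cells when doxycycline begins after about embryonic day 5, or E5, even with plenty of 4HT and a sensitive reporter. Nobody has established whether the pancreas shares that deadline. If it does, our midgestation plan could leave every dose group blank.

So here is the pilot. First, check plugs and schedule from the plug date. By the time a female looks pregnant, the early starts are out of reach.

Second, assign litters to three starts: conception, E2–E4, and your planned late start. Hold the doxycycline concentration constant. Amounts to test are 0.5–2 mg/mL in water, 1.75 mg/g in food, or both.

Third, give each mother one intraperitoneal 4HT injection, with the same dose and day throughout. You can borrow E10–E12 from the retina, where it gives sparse labeling after an E2–E4 start. Even there, the window is approximate, labeling depends on dose, and some regimens label nothing.

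Fourth, add litters that receive doxycycline alone on each schedule. In the retina, continuous exposure from conception causes some recombination without 4HT. Wherever your controls contain labeled cells, you cannot date recombination to the injection.

Fifth, count labeled cells in several animals per schedule. Faint background staining doesn't count, and a cluster need not represent one recombination event.

Now read the results. If only the early starts work, start early. If their controls are labeled, try less doxycycline or a later start within E2–E4, and check that useful labeling survives. If even the conception start with 4HT is blank, check the doses, drug delivery, driver and reporter. Recalibrate whenever you change reporters.

Commit your main cohort to a schedule that gives separable acinar cells and no labeled cells in its matching controls. Keep the late start only if it passes that test.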